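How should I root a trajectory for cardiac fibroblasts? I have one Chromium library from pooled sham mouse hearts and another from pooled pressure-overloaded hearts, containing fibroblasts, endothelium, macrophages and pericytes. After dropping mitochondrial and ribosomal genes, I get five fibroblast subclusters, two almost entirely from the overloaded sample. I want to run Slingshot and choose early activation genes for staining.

Root it in the resting fibroblasts, but first check the space Slingshot will use. It will happily draw a path along a technical difference between your two preparations, and the genes behind that difference will look like activation genes.

Return to the full object and calculate overloaded versus sham fold changes separately for each of your four cell types. List whatever rises more than twofold everywhere, or falls that much everywhere. Keep recognizable programs, since overload can affect the whole heart. A handful of functionally unconnected genes is more likely an artifact.

Cmss1 and Cdk8 sometimes behave this way in mouse data, and your filters catch neither. Remove them, Gm42418, Malat1 and your other suspects from `VariableFeatures`, without deleting their counts. Support for these particular genes is observational, but leaving them out of PCA costs little.

Now redo scaling, PCA and clustering. If your two subclusters persist with coherent activation markers, fit the trajectory through them. If they dissolve, don't use them as endpoints. Either way, keep the suspects off your staining shortlist and validate in independent mice.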